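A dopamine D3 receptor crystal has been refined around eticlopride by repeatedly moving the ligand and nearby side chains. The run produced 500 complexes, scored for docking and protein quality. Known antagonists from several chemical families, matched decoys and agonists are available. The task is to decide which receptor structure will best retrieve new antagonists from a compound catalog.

Each pocket is molded around one pose, but screening removes that ligand. Performance therefore depends on how the remaining cavity fits other molecules, which eticlopride's RMSD does not measure. A flipped pose or one lacking the salt bridge can thus win, while a near-native model can trail the crystal.

It follows that pockets must be tested, and limited computing favors testing dissimilar ones. Shortlist about 25 by equally weighted, normalized docking and protein-quality scores. Since contacts shape each cavity, encode them as bits by residue and interaction type. The fraction unshared is the Jaccard distance, 1 − (shared bits / bits set in either). Cluster hierarchically, cutting near 0.6. Take each cluster's best scorer, including singletons, which nothing else represents.

Dock the benchmark compounds into these and the crystal. Plotting true-positive rate against x = √(false-positive rate) emphasizes early hits. Random ranking gives x², with area 1/3, so rescale area A as 100 × (A − 1/3)/(2/3), separately against decoys and agonists.

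This argument only justifies testing unusual poses, and empirical support is narrow. Confirm the winner on held-out antagonists, family by family.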